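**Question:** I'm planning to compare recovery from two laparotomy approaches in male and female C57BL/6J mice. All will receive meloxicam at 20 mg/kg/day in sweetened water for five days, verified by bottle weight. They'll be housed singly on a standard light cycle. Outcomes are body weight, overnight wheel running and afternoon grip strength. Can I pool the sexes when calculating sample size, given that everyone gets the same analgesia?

**Best answer:** Your calculation treats a fixed amount per day as a constant background. But anything consumed in bursts and eliminated rapidly swings widely around its average, so the same subject can have too much and too little within one day.

Here the bursts come at night, when mice mostly drink, and elimination has a half-life of about 2.3 hours. Plasma meloxicam is well above the estimated therapeutic range by morning and usually below it late in the day. Your grip test may therefore catch poorly relieved pain. Separately, this regimen is associated with weaker grip and a temporary drop in running of nearly half, even without surgery. It also causes weight loss, especially in females. You could mistake those effects for slow recovery or a sex difference in healing, and more animals wouldn't remove that bias.

Replace the regimen before doing the calculation. Correct bottle weights don't establish continuous cover, and five days at this dose can produce gut injury severe enough to require euthanasia. Ask your veterinarian about carprofen, with separate cover for the operation and early recovery. Pilot it in both sexes, checking plasma at the ends of night and day, gut histology, and pain relief. Run your three outcomes in treated, unoperated animals too. Then calculate sample size from the variability under the new regimen, keeping sex as a factor.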